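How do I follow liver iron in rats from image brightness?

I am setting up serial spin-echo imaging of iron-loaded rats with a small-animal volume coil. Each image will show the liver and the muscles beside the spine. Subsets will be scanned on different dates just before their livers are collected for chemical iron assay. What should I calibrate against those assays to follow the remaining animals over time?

Try both mean liver signal and the liver/muscle ratio, and let your assays choose. The ratio is the obvious option because it removes arbitrary scaling, but it isn't always more precise. In minipigs with up to 34 mg iron/g dry liver, it fits biopsy worse than liver alone at TE 12 ms and TR 300–1000 ms. That is known from as little as one 1.5 T body-coil system, so it doesn't settle matters for rats in your coil.

Keep timing and gain constant. On one slice, draw homogeneous liver and muscle regions small enough for rat anatomy, avoiding vessels and artifacts. Pool the assay dates and regress ln(assayed iron) on each candidate. Refit with each rat omitted in turn, and compare the errors in predicting the omitted animals. Also plot both tissue signals by session.

If the ratio predicts equally well or better, or both tissues shift in step between dates, use the ratio. If liver alone wins and the scale holds steady, follow your rats with liver signal and add a phantom to every session.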